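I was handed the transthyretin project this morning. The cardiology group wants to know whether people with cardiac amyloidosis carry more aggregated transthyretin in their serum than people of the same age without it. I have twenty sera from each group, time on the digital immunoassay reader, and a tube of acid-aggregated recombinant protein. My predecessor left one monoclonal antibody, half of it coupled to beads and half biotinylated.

Healthy transthyretin is a tetramer, so that antibody could sandwich normal protein and make everyone read high. I need capture through an epitope accessible in every conformation and detection through one exposed only by unfolding. That works for p53, but here it remains a hypothesis. I'll compare both detectors on at least ten patients and ten identically collected controls, keeping whichever separates them with controls near the blank, even if it is dimmer. The recombinant tube will only be a positive control, since its brightness cannot reveal background from native tetramers.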